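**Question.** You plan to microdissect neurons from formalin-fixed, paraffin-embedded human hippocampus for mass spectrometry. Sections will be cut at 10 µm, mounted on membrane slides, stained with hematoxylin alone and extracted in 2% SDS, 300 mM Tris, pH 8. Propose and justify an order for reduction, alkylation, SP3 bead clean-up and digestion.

**Model answer.** A substance from an earlier treatment will follow the sample into a chemical reaction. Such leftovers can lower the output, provided that they include something that interferes.

With hematoxylin and eosin together, reducing and alkylating in the lysate can sacrifice up to 80% of the peptide, so those samples need bead clean-up first. The probable culprit, however, is eosin, which these neurons never meet. Nuclear staining alone does not cause the loss, and the usual order is appropriate.

After de-crosslinking, reduce the lysate with DTT, then alkylate with iodoacetamide in darkness. Add 200 µg of beads and 2.5 volumes of acetonitrile, and shake for 10 minutes. Wash twice with 70% ethanol and once with acetonitrile. Digest overnight with trypsin at 37 °C in 50 mM ammonium bicarbonate, and clean the peptides before injection.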